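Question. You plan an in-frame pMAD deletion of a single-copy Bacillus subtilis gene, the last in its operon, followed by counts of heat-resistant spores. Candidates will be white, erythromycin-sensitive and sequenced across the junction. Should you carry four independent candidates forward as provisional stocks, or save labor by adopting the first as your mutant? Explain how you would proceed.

Model answer. Polarity is the familiar concern, but the operon has no downstream gene to disturb. More important is that evidence about one site is being used to declare a whole genome free of a sequence. Anything lying beyond the inspected site escapes such a test, so clones that look identical may differ.

Junction sequencing sees only the original locus, and the plates reveal only vector markers. If the lone chosen clone expressed the target from elsewhere, it could sporulate normally, and the gene would wrongly be called dispensable.

Keep all four, because one may have to be rejected. For unknown reasons, pMAD construction sometimes leaves a copy of the target at another locus, although the parent had only one. Colony-purify the candidates, confirm backbone loss by PCR, and run a PCR with both primers inside the deleted region. Include parental DNA, a no-template reaction and an unrelated amplicon from each candidate. Restreak positives, retest fresh DNA, and discard those that stay positive. Count spores only from clones lacking the internal product.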